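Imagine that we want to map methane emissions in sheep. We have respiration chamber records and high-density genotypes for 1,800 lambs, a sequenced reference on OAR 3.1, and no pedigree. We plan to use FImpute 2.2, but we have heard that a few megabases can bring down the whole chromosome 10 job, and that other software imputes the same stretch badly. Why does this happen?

The warning is correct. FImpute can abort that chromosome even after ordinary filtering, and it finishes once 70–74 Mb is taken out. Minimac3 gets through intact, yet its correlation between true and imputed genotypes drops under 0.7 there, against more than 0.9 overall.

I cannot tell you what makes FImpute stop. The stretch has few array markers and many sequence variants, but runs can survive that imbalance. As for the poor accuracy, the markers might be too thinly spread to distinguish real haplotypes. Or misaligned duplications or assembly mistakes might be generating false variants, which would make the odd densities a side effect.

Notice that finishing tells you little about local quality. The major histocompatibility complex on chromosome 20 imputes poorly too. To find such places, hold sequenced animals out of the reference, reduce them to array markers, impute them, and average the correlations at the hidden variants megabase by megabase.

For our lambs, then, we cut those four megabases, declare them unimputed, and retain the other weak windows with a warning on any methane association inside them.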